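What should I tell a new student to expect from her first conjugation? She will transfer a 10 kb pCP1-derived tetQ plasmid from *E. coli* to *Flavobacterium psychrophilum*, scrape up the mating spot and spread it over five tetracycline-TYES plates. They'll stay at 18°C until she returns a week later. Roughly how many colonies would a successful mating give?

A target number is useful only if failure gives a different one. Where cells can slip through selection without acquiring anything, a single late look adds them to the real products, and a beginner has no way to separate the two.

A successful mating can give hundreds, but so can hers if nothing transfers. Recipients can appear in those numbers on tetracycline-TYES by days 6–7, even with a donor lacking the plasmid, and we don't know why. She may well return to full plates and believe that she has mastered the method, when the count shows neither success nor failure.

Give her the version with aac(6′)-aph(2″) replacing tetQ, plates containing 10 µg/mL gentamicin, and a matched plasmid-free mating. Arrange for daily inspection. She should see transconjugants in 3–4 days and nothing on the control. Have her pick then, restreak next to the parent, and extract the plasmid before calling it a success.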